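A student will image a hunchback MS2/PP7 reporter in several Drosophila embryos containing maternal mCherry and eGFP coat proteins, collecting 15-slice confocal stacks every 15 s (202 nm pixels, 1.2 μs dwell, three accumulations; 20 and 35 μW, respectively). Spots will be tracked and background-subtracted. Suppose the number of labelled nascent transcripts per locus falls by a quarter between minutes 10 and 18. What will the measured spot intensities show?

Your spot intensity depends on how many coat proteins are bound at the locus and how brightly each fluoresces, so I would first consider what the lasers do besides excite them. Between minutes 10 and 18 you collect 32 stacks, and a loss of about 0.9% per stack would mimic the whole decline. However, tens of microwatts with microsecond dwell times is gentle imaging. Labelled transcripts also leave within a few minutes, and their replacements draw on a large pool replenished from outside the imaged volume. Bleaching probably contributes only a few percent, perhaps a little more for mCherry, and the nuclear background away from the spots will show any fading of that pool.

The coat proteins could also mislead you if their availability changed, through continued nuclear import, fluorophore maturation or capture by finished transcripts. Occupancy would need to shift by tens of percent in eight minutes to hide or double the fall. Maternal protein has had hours to mature, binding is tight, and nuclear levels change most just after mitosis, so that is unlikely in this window with the usual excess of coat protein. Subtracting local background deals with the unbound protein's own glow.

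You should see the mean background-subtracted intensity fall by about a quarter, to roughly 75% of its minute-10 value, in both colours. Individual spots will be much noisier than the average. If the decline comes from reduced initiation, the 3' label will follow the 5' label after the short time that polymerase takes to travel between them.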